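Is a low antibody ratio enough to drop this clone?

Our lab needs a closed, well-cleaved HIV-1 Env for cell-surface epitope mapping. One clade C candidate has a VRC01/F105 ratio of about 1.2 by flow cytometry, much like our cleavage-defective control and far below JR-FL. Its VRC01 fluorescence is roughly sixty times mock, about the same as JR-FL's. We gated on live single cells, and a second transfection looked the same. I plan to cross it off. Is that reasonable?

A ratio like this arises when cells display Env that both antibodies can reach. VRC01 recognizes the CD4 binding site on cleaved and uncleaved Env, whereas F105 is largely excluded from closed, cleaved trimers. As uncleaved or open forms accumulate, F105 catches up and the ratio falls.

The number can mislead when shielding, for example by the glycan at position 197, pushes both signals toward background. A well-cleaved Env can then score badly, and you would need to judge PGT151 and non-neutralizing binding against an expression marker such as 2G12. Your candidate, though, stains with VRC01 at sixty times mock, level with JR-FL. It is clearly expressed, the site is accessible, and its ratio is low because F105 binds strongly.

So yes, cross it off. Report the mock-subtracted VRC01 signal divided by the mock-subtracted F105 signal, together with the individual values and both controls. Describe the clone as uncleaved or open, since staining alone cannot separate those possibilities. Either one makes it unsuitable for your mapping work.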